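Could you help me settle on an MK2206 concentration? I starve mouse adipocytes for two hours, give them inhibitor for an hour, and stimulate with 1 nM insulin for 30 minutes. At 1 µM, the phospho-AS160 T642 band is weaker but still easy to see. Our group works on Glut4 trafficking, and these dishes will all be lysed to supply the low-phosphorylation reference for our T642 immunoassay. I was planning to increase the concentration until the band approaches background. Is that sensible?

A batch made hastily at 1 µM would be labeled low in phosphorylation while still containing plenty of what your assay detects. Your plan to titrate further is right.

Chasing this band causes trouble when the aim is to block Glut4 translocation. That response can be gone while considerable T642 phosphorylation remains, so the dose must then come from surface Glut4 and be verified by rescue with drug-resistant Akt2-W80A. Reports of that separation are mixed, and your trafficking colleagues should check it by measuring both outputs. Your dishes, however, become reference lysate. Phosphorylation is the very property you need to control, so proceed as usual.

1. Decide beforehand how low the reference must read, based on your assay's background and working range.
2. Keep your present timings and test vehicle, 1, 3 and 10 µM MK2206 with insulin. Include an unstimulated dish, and match the DMSO throughout.
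3. Check that the cells remain attached, wash them in cold buffer, and lyse them with protease and phosphatase inhibitors in a buffer your immunoassay tolerates.
4. Load equal protein and blot for phospho-T642 and total AS160, using exposures within the linear range.
5. Subtract background and divide the phosphorylated signal by the total. Make sure total AS160 holds steady, so that a faint band does not merely reflect lost protein.
6. Repeat with independent cultures and select the lowest concentration that reliably meets your specification. If the signal levels off too high, prepare lysate without phosphatase inhibitors, treat it with phosphatase, and then stop the reaction.
7. Make the full batch, verify it in the immunoassay beside insulin-stimulated lysate, and freeze single-use aliquots at −80 °C.

Label the tubes with the treatment and measured signal. You need neither a translocation assay nor a rescue experiment to qualify this material.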